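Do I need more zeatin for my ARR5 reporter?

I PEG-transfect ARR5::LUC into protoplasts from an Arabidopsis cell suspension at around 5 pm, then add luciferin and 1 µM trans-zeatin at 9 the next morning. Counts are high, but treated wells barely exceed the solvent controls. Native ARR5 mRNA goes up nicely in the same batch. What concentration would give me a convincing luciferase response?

Keep the dose and shorten the rest. Your plasmid expresses all night, and the accumulated luciferase probably swamps what zeatin adds, although the native gene still responds. Dividing by baseline won't recover the induction.

Transfect in the morning. Six hours after washing, add 200 µM D-luciferin and read for an hour. Then add your zeatin or solvent and continue reading immediately.

That timing comes from just one culture, so try 4 and 8 hours too. Keep whichever distinguishes the treatments best against the noise, even if the plate is dimmer.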